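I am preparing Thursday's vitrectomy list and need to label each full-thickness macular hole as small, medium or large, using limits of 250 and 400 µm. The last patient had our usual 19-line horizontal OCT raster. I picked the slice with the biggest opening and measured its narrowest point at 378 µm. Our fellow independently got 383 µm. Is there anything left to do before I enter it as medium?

Both readings come from horizontal slices and sit just under 400 µm. You need the waist in the hole's widest meridian, which is off-horizontal roughly three times in four, so you can agree and both read low. Acquire about 24 radial sections centered on the hole, choose the one where it is widest, and measure the narrowest gap there, parallel to the pigment epithelium. If you cannot rescan, adding 45 to 50 µm gives a rough equivalent, though individual eyes vary widely. Report "378 µm, horizontal raster, probably large."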